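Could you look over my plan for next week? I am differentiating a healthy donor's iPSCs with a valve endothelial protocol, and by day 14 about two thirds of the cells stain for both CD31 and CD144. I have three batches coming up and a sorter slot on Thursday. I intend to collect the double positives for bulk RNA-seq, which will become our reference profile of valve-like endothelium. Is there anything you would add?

Add LEPR and CLDN5 antibodies, and collect only the live CD144+ singlets that are LEPR+ CLDN5−. Even valve protocols yield vascular endothelium, which shares CD31 and CD144 and would blend into your reference. CLDN5 marks those vascular cells, whereas LEPR is enriched in endocardium, valves included. Avoid selecting on NPR3, since valve endothelium lacks it. Both antibodies must bind extracellular epitopes, so confirm that unfixed vascular cells stain for CLDN5. Pilot this before Thursday, as it has been shown in just one line. Label the product endocardial-enriched, because chamber cells remain.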